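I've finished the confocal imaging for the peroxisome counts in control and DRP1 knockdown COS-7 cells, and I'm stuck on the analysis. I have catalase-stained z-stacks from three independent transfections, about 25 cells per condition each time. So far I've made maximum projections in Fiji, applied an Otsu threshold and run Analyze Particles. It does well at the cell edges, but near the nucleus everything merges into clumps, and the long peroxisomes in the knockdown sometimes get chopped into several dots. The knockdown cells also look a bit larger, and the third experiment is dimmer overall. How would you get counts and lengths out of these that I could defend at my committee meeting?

Analyze the stacks in 3D, since projection merges perinuclear peroxisomes. Subtract background, then train one ilastik or Labkit classifier on both conditions from all three experiments, normalizing intensity per experiment. Include faint tubule stretches to prevent fragmentation, and avoid watershed, which chops tubules.

Count with 3D Objects Counter and measure lengths with Skeletonize and Analyze Skeleton, checking voxel calibration first. If perinuclear clumps remain unresolved, exclude that zone by one fixed rule.

Report counts per cell and per analyzed area to account for cell size, plus median length and the percentage elongated. Validate against blinded manual measurements in about five cells per condition, including dim ones. Show every cell in a SuperPlot, but run paired statistics on the three transfection means.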